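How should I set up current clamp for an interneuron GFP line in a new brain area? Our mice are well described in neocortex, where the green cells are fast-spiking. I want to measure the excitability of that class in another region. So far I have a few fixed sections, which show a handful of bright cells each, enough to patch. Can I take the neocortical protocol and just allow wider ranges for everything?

Establish what the green cells are before borrowing any settings. A transgene can label different subsets in different regions, so a handful of cells per section may be another cell type altogether. Wider ranges would still leave you giving them the wrong name. G42, for example, marks fast-spiking cells in neocortex but adapting cells with roughly seven times the input resistance in piriform cortex.

First compare your cells' density and layers with a broad Cre reporter or antibody stain for the class. When patching, measure resistance with 5–10 pA pulses, then set each increment to the desired voltage change divided by that resistance.

Record two controls. Normal fast spiking in green neocortical cells from the same slices argues against poor tissue or technique. Local Cre-labeled cells show how the class behaves in your region. Convert passive and firing properties to z-scores and cluster them by Ward's method. If the green cells separate, do not use them to represent the class. Confirm the marker by staining too. Some lines keep their usual physiology despite sparse labeling, so let these checks decide.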